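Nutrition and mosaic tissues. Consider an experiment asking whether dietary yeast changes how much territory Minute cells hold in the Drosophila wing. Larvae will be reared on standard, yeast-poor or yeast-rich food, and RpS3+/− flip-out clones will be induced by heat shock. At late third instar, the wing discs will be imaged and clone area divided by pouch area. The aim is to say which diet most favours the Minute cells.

Most people would first average all the discs from each food. Yet Minute cells occupy less of the pouch in males, so a diet can seem favourable simply because more females were picked from it.

Instead, collect about 15 larvae of each sex per diet from one heat-shock batch, drawing males and females from the same vials. Compare the sexes on each food, since an altered diet may change the size or direction of the gap. Then compare each diet with standard food within each sex. Repeat the standard-food controls in every batch, as coverage shifts between batches even in one sex.

Why should males have less Minute tissue? The best guess is that their Minute cells grow more slowly relative to wild-type neighbours, given that border apoptosis in late third-instar RpS3+/− flip-out clones does not detectably differ by sex. Stain for cleaved Dcp-1 as well, because death can fall without coverage rising.

If the sexes differ, begin by analysing them separately, and call a diet favourable only against standard-food larvae of the same sex.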